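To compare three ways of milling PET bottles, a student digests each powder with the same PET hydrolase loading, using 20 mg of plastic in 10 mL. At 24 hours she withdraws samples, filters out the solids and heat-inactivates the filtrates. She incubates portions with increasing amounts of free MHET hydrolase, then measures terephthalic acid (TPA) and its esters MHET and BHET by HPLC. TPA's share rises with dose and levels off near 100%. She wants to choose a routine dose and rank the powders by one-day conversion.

**1. When can an MHET hydrolase dose series mislead, and can it do so here?**

It can mislead when the free helper is present while the PET hydrolase is attacking plastic. Even low doses may slow depolymerization from the start, while relief of MHET inhibition arrives late. Cleaner product at 24 hours can then hide lower conversion, and an intermediate optimum may take about two days to appear. Reports of this are inconsistent, so anyone combining the enzymes should check with a time course.

This student, however, adds the helper to filtered, inactivated samples. Digestion has already ended, and the helper never meets the plastic. It can change only the form of the dissolved products, so the plateau has its ordinary meaning: the MHET has been used up.

**2. How should she choose the dose?**

She should read the saturation curve as usual. First, she converts peak areas to concentrations with standards and corrects for dilution. Next, she calculates purity as TPA/(TPA + MHET + BHET) on a molar basis. She then picks the lowest dose comfortably on the plateau for the filtrate richest in MHET, keeping the incubation time fixed. Finally, as a routine recovery check, she confirms that the summed products match those in the portion without helper. She has no reason to extend the digestions to 48 hours to settle this dose.

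**3. How should she rank the powders?**

She multiplies each summed product concentration by the reaction volume to obtain moles, multiplies by 192.2 g/mol, and divides by the starting PET mass. For a total concentration C in mol/L, conversion is C × 0.010 L × 192.2 g/mol / 0.020 g. Where both esters are negligible after treatment, TPA alone can stand for C. She then averages replicate digestions and orders the powders by conversion, treating differences within the replicate scatter as unresolved.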